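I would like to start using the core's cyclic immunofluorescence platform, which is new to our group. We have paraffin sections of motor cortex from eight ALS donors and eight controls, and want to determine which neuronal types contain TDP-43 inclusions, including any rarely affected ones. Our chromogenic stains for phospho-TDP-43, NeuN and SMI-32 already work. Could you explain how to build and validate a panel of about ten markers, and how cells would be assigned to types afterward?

I'd use phospho-TDP-43, total TDP-43, NeuN, HuC/D, SMI-32, SATB2, GAD67, parvalbumin, calretinin and Olig2, with DAPI every round.

Validate each antibody singly in fluorescence under one shared retrieval, against chromogenic staining. Pilot the full sequence on ALS and control sections, checking signal removal, epitope survival and lipofuscin. Put phospho-TDP-43 early, and mix both groups in every batch.

Register rounds, segment somata, and assign excitatory or inhibitory identity, then subtype, from marker combinations and layer, with TDP-43 hidden. Some large SMI-32-positive cells may be interneurons, so require pyramidal shape and an independent excitatory marker (SATB2, or add neurogranin) before calling them pyramidal, or you could miss a rarely affected type. Diseased neurons can lose markers, so keep an unclassified category.

Report the fraction affected per type per donor, and inspect every rare positive. Zero among 300 cells still allows about 1%, so scan whole sections.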